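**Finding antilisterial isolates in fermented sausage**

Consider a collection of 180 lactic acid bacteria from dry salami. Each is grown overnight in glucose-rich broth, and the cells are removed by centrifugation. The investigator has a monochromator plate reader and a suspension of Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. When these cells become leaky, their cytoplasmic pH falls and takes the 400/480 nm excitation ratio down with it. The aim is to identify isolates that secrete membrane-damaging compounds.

Begin by titrating the supernatants to pH 6.2 with NaOH, allowing 5.5–6.5 for screening. Buffer alone is unreliable because acidic, lactate-rich broth can dim the sensor and abolish both excitation peaks. The ratio may then conceal producers or implicate inactive isolates. How often this occurs is unknown, so compare raw and neutralized control spectra.

Incubate equal volumes of sample and sensor for 30 minutes. Include sterile medium, 10 µg/mL nisin, and neutralized producer and non-producer controls. Record 520 nm emission after excitation at 400, 440 and 480 nm.

Every well, however normal its ratio, must satisfy F440 < (F400 + F480)/2. Otherwise it is invalid and requires a pH check and retest. Scan dim or marginal wells fully, remembering that permeabilization at pH 6.2 preserves both peaks.

For valid wells, R = F400/F480 and percent intact = 100×(R − Rnisin)/(Rmedium − Rnisin). Confirm scores of 50% or less using fresh supernatant at precisely pH 6.2. To detect other inhibitors, add one volume of rich broth and compare four-hour growth at 600 nm with untreated and antibiotic controls.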